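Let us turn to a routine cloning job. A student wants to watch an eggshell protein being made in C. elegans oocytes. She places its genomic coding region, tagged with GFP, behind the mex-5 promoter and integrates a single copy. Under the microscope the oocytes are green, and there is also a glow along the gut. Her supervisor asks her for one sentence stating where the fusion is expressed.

A quick "germline only" could write off real expression as autofluorescence. She kept the native introns, and GATA-factor sites within them may drive intestinal transcription despite the germline promoter. That mechanism is plausible but unproven. So predict from the whole construct, and then test the gut. Image untagged worms of the same age with identical settings, subtract their mean intestinal intensity, and judge what remains against their variation. If the excess is specific to the GFP channel and recurs in independent insertions, her sentence should include the intestine.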